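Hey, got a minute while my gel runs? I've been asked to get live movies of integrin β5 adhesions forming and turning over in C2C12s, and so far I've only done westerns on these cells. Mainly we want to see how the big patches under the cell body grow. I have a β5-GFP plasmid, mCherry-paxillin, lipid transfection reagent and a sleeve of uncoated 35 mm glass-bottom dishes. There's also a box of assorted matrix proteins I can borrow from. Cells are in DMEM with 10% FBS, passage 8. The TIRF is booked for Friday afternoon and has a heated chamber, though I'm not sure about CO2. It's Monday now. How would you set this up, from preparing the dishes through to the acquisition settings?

I'd transfect on Tuesday, replate onto fibrillar collagen I on Wednesday and image on Friday. In serum-grown C2C12s, large β5 networks form on it within one to three days. Vitronectin, although the main αVβ5 ligand, gives mostly focal adhesions at first and can need ten days. The timing isn't firmly established, so prepare both.

Today, seed around 100,000 cells per well in a six-well plate, and ask about CO2. Tomorrow, transfect at 50 to 70% confluence with about 1 µg β5-GFP and 0.5 µg mCherry-paxillin per well, following your reagent's ratio. Include a well with half the DNA, since overexpression can exaggerate the patches.

On Wednesday, check that the dishes are #1.5 glass and chill them. On ice, mix eight volumes of rat-tail collagen I (3 to 4 mg/ml), one of 10x DMEM and one of 260 mM sodium bicarbonate with 200 mM HEPES. Check the pH is near 7.4 and spin at 9,000 g for 3 minutes at 4°C. Spread it very thinly so TIRF can reach the cells, leave on ice for 5 minutes, then polymerise for 30 minutes at 37°C in 5% CO2. Keep it wet. Dilute acidic collagen may not work the same way.

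Coat another dish with 5 µg/ml vitronectin in PBS for an hour at 37°C, and rinse. Seed 30,000 to 50,000 cells per dish in 10% FBS. Keep spare cells to plate on collagen on Thursday, so you can catch patches forming.

On Friday, warm the chamber at least an hour ahead. Without CO2, use phenol red-free medium with 10% FBS and 20 to 25 mM HEPES, ideally low in bicarbonate, or L-15 with serum. Let the dish settle on the stage for 20 minutes.

Use a 60x or 100x TIRF objective with focus lock, a penetration depth near 100 nm, and sequential 488 and 561 nm excitation. Start at low power with 100 to 200 ms exposures. The big patches change slowly, so take a frame every two to three minutes for two to three hours at five or so positions. For focal adhesion turnover, use every 30 seconds for 30 minutes.

Pick dim, well-spread cells, and expect the central patches to be β5-positive with little paxillin. If cells retract or bleach, reduce the power and frame rate. Check a dish for fluorescence on Thursday, and plate extra dishes if expression is sparse.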